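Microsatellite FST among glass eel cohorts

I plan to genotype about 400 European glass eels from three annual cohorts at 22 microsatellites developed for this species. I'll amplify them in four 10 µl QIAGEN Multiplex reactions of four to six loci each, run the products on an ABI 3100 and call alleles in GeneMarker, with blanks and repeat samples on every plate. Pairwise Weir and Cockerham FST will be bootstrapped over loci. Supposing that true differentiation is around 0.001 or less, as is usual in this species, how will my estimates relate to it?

I'll start with sampling noise. About 133 eels per cohort give 266 gene copies, so sampling alone contributes apparent differentiation of roughly 1/266, or 0.004. That exceeds the signal, but Weir and Cockerham's estimator subtracts it. With perhaps ten effective alleles at each of 22 loci, I get a remaining standard error of roughly 0.0004 to 0.0005.

Could null alleles add more? They would create false homozygotes, and repeats wouldn't reveal them. But cohorts from one nearly panmictic population should carry the same nulls at similar frequencies, so they mainly raise FIS and rescale existing differentiation slightly. Even a generous 20% inflation of 0.001 is only 0.0002, below the noise.

I also wonder about sizing drift between runs, which could mimic differentiation if cohorts occupied separate plates. The repeat samples should expose that, and mixing cohorts across plates prevents it.

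So I expect approximately unbiased estimates, scattered within roughly 0.001 either side of the truth. A true 0.001 would usually read between about 0 and 0.002, while a true value near zero will often give negative estimates, which I'd report unaltered. Bootstrap intervals will often include zero, so I can establish that differentiation is tiny, but probably cannot rank the cohort pairs.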